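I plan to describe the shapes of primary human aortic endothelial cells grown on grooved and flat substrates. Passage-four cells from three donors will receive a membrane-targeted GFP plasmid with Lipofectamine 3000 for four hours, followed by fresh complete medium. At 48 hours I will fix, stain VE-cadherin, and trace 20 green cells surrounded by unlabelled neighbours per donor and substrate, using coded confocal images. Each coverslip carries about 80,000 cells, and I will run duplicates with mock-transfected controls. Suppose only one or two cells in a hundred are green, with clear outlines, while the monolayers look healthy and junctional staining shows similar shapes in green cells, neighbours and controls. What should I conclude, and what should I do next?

One or two green cells in a hundred is poor transfection, but unsurprising for primary endothelium, and it suits this measurement. With 80,000 cells on a coverslip I have roughly 800 to 1,600 labelled ones, and I need only 20 per donor and substrate, with a duplicate coverslip to draw on. If labelling is roughly random and each cell has about six neighbours, close to nine in ten green cells will be surrounded by unlabelled ones. Higher efficiency would give me more touching green cells whose borders are harder to assign.

The more serious risk is that the few cells taking up plasmid are unusual. Lipofection tends to favour dividing cells, and heavy expression of a membrane marker could alter spreading. However, VE-cadherin gives me outlines that do not depend on GFP, and these look similar in green cells and their neighbours. I cannot exclude a subtle bias, but one large enough to distort a description of elongation and alignment seems unlikely.

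The reagent could also have affected the whole monolayer, which a comparison with mock-transfected cells would not fully reveal, since they receive it too. Still, exposure lasted only four hours, the cells had nearly two days to recover, and the monolayers look healthy. Both substrates were treated alike, so I see little reason to pursue this. Faint labelling is no concern either, because the outlines are clear.

Raising the dose or moving to electroporation or a virus would spend limited early-passage cells and could introduce stress, all to supply labelled cells that I do not need.

I conclude that the labelling is adequate and that the green cells are reasonably representative in shape. I will go ahead unchanged, tracing the planned cells from coded images and comparing grooved with flat substrates within each of my three donors.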